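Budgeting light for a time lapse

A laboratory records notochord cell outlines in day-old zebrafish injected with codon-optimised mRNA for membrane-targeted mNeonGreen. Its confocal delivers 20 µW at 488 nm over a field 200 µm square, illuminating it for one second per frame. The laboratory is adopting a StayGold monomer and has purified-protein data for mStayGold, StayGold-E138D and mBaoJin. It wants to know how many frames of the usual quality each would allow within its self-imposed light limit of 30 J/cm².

The frame allowance depends on the power each label needs in the embryo. Purified-protein data suggest a saving, but can overstate embryonic signal roughly 1.5- to 3-fold. Folding, maturation and persistence all affect signal, although the cause of the gap is unsettled. Even a conservatively discounted estimate can supply only half the necessary power.

Expect mStayGold to equal mNeonGreen, E138D to be about half as bright, and mBaoJin also to fall below mNeonGreen. These approximations come from one confocal system, so establish local values as follows.

1. Build all four constructs with the same targeting tag and codon optimisation.
2. Inject each at the one-cell stage with equally tagged mScarlet3 mRNA, about 40 pg of each, to correct for variable delivery.
3. At 24 hours, image three fields in about 20 embryos per construct with identical settings.
4. Subtract each channel's laser-off background, divide mean green by mean red, and average within embryos. Compare constructs with Kruskal–Wallis and Dunn's tests.
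5. Divide each candidate's mean ratio by that of mNeonGreen to obtain B, taking B = 1 if they are indistinguishable.
6. Below saturation, set the power to 20 µW divided by B, and verify raw signal and image quality.
7. Calculate the dose per frame as power multiplied by illumination time and divided by scanned area. Divide the limit by this dose.

The field covers 0.0004 cm². At 20 µW, each frame delivers 0.05 J/cm², so mStayGold should allow about 600 frames, as mNeonGreen does. E138D needs about 40 µW and allows about 300. The mBaoJin allowance will be below 600 and must be measured.

All three monomers bleach more slowly than mNeonGreen, but that does not enlarge a fixed light budget. Here mStayGold is the natural choice. Confirm its endurance with triplicate recordings of several hundred frames at several powers, normalised to starting intensity and compared at matched initial signal.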